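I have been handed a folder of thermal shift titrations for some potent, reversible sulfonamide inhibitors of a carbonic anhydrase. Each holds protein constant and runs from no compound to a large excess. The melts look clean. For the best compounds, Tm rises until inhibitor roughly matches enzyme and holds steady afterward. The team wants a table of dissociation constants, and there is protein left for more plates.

My instinct is to fit everything, but equilibrium says Tm should keep rising after saturation. These curves don't, possibly because the complexes dissociate too slowly during heating. At a given Tm, inferred Kd scales with free ligand, so those flat points could make picomolar compounds look tenfold weaker or worse.

I'll therefore force the ligand-depletion model through the ligand-free Tm and the first saturated point, with unfolding parameters and binding enthalpy fixed. Later points go on the plot only. Since that anchor carries the answer, I need an accurate active protein concentration and close spacing from 0.5 to 2 equivalents. Any compound whose Tm keeps rising gets a normal fit.

This remedy is empirical and thinly tested, so I'll repeat at pH 5, where binding weakens, using that condition's unfolding parameters. I'll convert both estimates:

Kd,int = Kd,obs / [(1 + 10^(pKs − pH))(1 + 10^(pH − pKz))]

For this I need the pKa values of the sulfonamide (pKs) and zinc-bound water (pKz). Unless the intrinsic constants agree within about twofold, I'll mark the entry unconfirmed.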